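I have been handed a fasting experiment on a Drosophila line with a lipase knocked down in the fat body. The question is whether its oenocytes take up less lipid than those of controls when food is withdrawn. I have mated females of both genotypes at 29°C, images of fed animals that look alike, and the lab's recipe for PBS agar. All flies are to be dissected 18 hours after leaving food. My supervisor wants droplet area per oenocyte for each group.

The obvious choice is to pour the usual PBS agar and fast both genotypes side by side. Is there any reason not to?

PBS misleads when time to death is read as the time that reserves can last. Flies can die on it days sooner than on agar containing the holidic diet's salts, trace metals and buffer. That also cuts off late lipid changes, such as the small droplets that appear in the fat body after about day five. If I needed endurance or a week of sampling, I would make that mineral agar.

But my flies are dissected at 18 hours. That is well before healthy females should start dying, and within the early phase when oenocytes gain lipid. I am not interpreting a survival time or waiting for a late stage. This is an acute response in matched groups, so PBS agar is right.

My plan is as follows.

1. I will pour one batch of PBS agar for both genotypes.
2. I will match the females for age and rearing density, sort them 15 to a vial, and let them recover from anaesthesia on food.
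3. I will move several vials of each genotype onto PBS agar and several onto fresh food, keeping all at 29°C and 65% humidity.
4. I will stagger the starts, alternating genotypes, so that every vial gets the same 18 hours.
5. At collection, I will confirm that the flies are alive, then dissect, fix and stain the abdomens for neutral lipid under identical conditions.
6. I will image coded slides at fixed settings and measure droplet area per oenocyte, treating vials as replicates.
7. I will compare the change from fed to fasted between genotypes.

I will report the result as the response to 18 hours on PBS agar at 29°C. I can pour the vials today.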